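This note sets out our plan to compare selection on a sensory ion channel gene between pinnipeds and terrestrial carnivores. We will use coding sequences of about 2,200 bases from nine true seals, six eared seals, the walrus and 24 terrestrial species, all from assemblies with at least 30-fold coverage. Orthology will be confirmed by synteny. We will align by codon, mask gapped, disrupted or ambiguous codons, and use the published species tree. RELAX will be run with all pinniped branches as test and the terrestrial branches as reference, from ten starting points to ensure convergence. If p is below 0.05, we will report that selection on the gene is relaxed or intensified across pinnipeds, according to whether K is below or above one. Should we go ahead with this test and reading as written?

Several ordinary causes of a false result are already covered. Synteny guards against paralogs, good coverage and codon masking limit sequencing and alignment errors, and ten starts address unstable optimization. Forty species (9 + 6 + 1 + 24) and about 2,200 bases should give reasonable information, while local disagreement with the species tree is unlikely to dominate a strong signal.

The harder issue is whether a significant K means a change across pinnipeds. RELAX fits one K to all test branches and asks whether it differs from one. It does not test whether those branches agree. True seals, eared seals and the walrus share an aquatic ancestry, but differ in diving, feeding, thermal biology and population history. A strong shift in true seals alone could move the pooled K while eared seals remained like terrestrial carnivores. Opposing shifts could also cancel. All ten starts could converge in either situation, and nothing in the plan would reveal the difference.

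Masking adds a related risk. Removing frameshifts and premature stops is necessary for the codon model, but the remainder of a disabled gene stays in the alignment. If one lineage has lost the channel, its nearly neutral evolution could produce apparent relaxation for the whole group, with the clearest evidence of the cause removed. Neither gene loss nor disagreement among families is established here, but the stated checks exclude neither.

The test should go ahead, but the reporting rule should change, with two precautions. First, estimate K with confidence intervals separately for true seals, eared seals and the walrus against the same terrestrial reference, leaving the other pinnipeds unclassified. Agreement should be judged by direction and size, since the lone walrus branch will have little power. Second, record disrupting mutations before masking and repeat the pooled test without any lineage whose gene appears disabled.

A shift should be described as extending across pinnipeds only if the families agree and it survives that exclusion. Otherwise, it should be attributed to the lineages that support it. Confidence is high that the pooled test alone cannot justify the broader wording, although the shift may prove to be shared.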